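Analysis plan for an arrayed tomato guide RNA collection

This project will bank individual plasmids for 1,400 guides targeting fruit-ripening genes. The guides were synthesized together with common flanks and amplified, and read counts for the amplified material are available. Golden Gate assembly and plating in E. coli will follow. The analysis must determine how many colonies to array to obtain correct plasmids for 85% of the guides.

Colonies arise from molecules that pass through assembly, uptake and growth, which together can severely deplete guides that were well represented after PCR. Amplicon counts will therefore provide only a best-case forecast. We will provisionally allow for 50% recovery, a precaution based on limited evidence, until our own measurements replace it.

After a short outgrowth, we will plate independent transformants in large excess of any planned pick. Representative plates, also carrying a large excess, will be scraped for minimally amplified plasmid sequencing. The remainder will be kept for arraying. We will compare counts before and after cloning at equal depth.

The primary forecast for N picks will be the mean of 1 − (1 − u·p·q)^N over all 1,400 guides. Here p is frequency in the scraped sample, including zeros. Pilot clones will provide the error-free fraction q and the pure, readable fraction u.

We will select the smallest N reaching 85% and check progress after each batch. A plateau below 85% will trigger recloning or resynthesis of missing guides, since deeper picking rarely retrieves them.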